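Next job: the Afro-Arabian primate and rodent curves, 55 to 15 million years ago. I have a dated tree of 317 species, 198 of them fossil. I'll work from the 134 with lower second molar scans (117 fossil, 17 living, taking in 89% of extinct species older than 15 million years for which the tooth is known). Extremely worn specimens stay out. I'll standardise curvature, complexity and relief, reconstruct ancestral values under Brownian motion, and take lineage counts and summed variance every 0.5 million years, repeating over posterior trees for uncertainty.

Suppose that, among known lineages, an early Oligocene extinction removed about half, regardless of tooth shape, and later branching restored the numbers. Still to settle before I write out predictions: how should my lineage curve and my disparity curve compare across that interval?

Consider one lineage entering the early Oligocene. It has about an even chance of dying, whatever its molars look like. If it dies, the count loses one, but the survivors remain a random sample of the earlier shapes. Summed variance measures spread about the mean, so halving the sample leaves its expected value essentially unchanged. When a survivor later splits, its daughters start with nearly identical teeth, restoring numbers while adding little spread.

A surviving lineage may, however, leave no tooth during the interval. It is then measured as a Brownian reconstruction, which smooths away its real excursions and could create a false disparity dip. To mimic a halving, smoothing would have to erase about half the variance. Midway along a ten-million-year branch with known ends, the missing variance equals about 2.5 million years of evolution, against tens of millions accumulated across the tree. Uncertain nodes add to this, but a rough loss of 10 to 20% is more plausible than half, especially as the deep differences between primates and rodents persist.

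A lineage could also go uncounted because it lacks a scan. With 89% coverage of the relevant species with known molars, that is unlikely to hide so large an extinction.

The prediction is therefore that the curves separate. Lineage counts should fall by about half and then recover, while summed variance stays near its previous level or trend, with more noise and perhaps a shallow dip. A deep, sustained disparity collapse is not expected from shape-blind extinction, and would warrant comparison with simulated random extinctions passed through the same reconstruction.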